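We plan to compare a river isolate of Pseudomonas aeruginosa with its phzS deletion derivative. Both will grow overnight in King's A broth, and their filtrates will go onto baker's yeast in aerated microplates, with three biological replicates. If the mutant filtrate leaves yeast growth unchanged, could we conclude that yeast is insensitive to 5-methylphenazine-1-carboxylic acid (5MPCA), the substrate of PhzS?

Not from that alone. Your argument has an unmeasured middle step, in which blocking a reaction is taken to enrich its starting material. Cells don't always oblige, because an intermediate may stop being made or be lost by another route. The experiment then lacks the very treatment it claims to test.

In LB, P. aeruginosa phzS mutants can give supernatants with little 5MPCA, and no one has established why. That evidence is narrow and laboratories differ, so for your isolate and broth it is only a suspicion. Still, you could dismiss a real antifungal effect. Settle it by looking for m/z 239.0815 in your filtrate by positive-mode LC-MS.

If little is there, switch to E. coli K-12 expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. Grow it overnight with shaking in LB at 30 °C, under a plasmid selection that yeast tolerates, and verify that filtrate too. Adding 5 mM dithiothreitol just before use strengthens its action on bacteria, but neither that benefit nor the dose is established for fungi. Titrate the dithiothreitol, test it alone, and compare twofold dilutions of producer and empty-vector filtrates with and without it.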